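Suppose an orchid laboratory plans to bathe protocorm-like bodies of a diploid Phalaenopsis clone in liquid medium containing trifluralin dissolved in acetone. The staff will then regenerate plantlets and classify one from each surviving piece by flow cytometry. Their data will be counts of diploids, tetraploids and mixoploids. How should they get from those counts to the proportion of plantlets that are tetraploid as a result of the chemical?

Randomly reserve part of the clone for an identical bath with acetone but no trifluralin, and measure its ploidy too. The need for this follows from how tetraploids enter the count.

Phalaenopsis can yield polyploids during regeneration without any antimitotic. Let b be the tetraploid proportion that the material and procedure give by themselves, and let d be the net addition from the drug. The treated proportion is then t = b + d. Reading t as d assumes that b is zero, which treated plantlets alone cannot establish.

The matched group supplies a proportion c that estimates b, whatever its origin. Hence d is estimated by t − c.

With n treated and m control plantlets, sampled independently, the variances add, giving an approximate 95% interval:

(t − c) ± 1.96 × √[t(1 − t)/n + c(1 − c)/m]

Use Newcombe's interval when tetraploids are few. Spread each group over several vessels, aim for about 60 surviving controls, and repeat the calculation for mixoploids.

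Credit trifluralin with the difference when the interval lies clearly above zero. Failing that, report the plantlets without attributing them to it.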